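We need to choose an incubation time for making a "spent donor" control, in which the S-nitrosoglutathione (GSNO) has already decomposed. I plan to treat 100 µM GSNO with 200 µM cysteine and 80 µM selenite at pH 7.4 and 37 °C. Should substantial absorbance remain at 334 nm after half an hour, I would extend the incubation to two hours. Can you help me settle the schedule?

Don't extend it on that evidence. With cysteine and about 10 µM or more selenite, secondary products make absorbance rebound, even after subtracting A500, so spent donor can look unspent. Collect spectra every 30 seconds for 30 minutes, plot A = A334 − A500, and calculate decomposition as (A_start − A_min)/A_start. At 80 µM, this establishes only a lower bound at the time of the minimum. Because you need to know the extent, prepare the control at 0.5–3 µM selenite and set its incubation from that slower time course, confirming loss of the 334 nm band.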